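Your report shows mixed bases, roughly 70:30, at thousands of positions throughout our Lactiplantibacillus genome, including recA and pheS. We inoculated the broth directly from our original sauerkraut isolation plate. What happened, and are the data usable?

Most likely the broth contained two related strains. Colonies on a primary isolation plate often carry a neighbour, and a consistent 70:30 split across the genome, including single-copy genes, is not what sequencing error or mutation during growth produces. Contamination during extraction or library preparation is possible, but less likely.

The data are usable for identification and a provisional gene survey. I wouldn't use them for SNP comparisons or deposit the assembly as an isolate genome, because it may blend both organisms.

I'd proceed in this order:

1. Compare the two recA and pheS versions, reconstructed from individual reads, with type strains. This shows whether you have one species or two, such as L. plantarum and L. pentosus, which 16S cannot reliably separate.
2. Streak the broth or stock on MRS for about 48 hours at 30 °C. Pick eight to ten well-separated colonies, including any that look different, and restreak each twice.
3. Sanger sequence pheS from each, alongside the original broth. Double peaks from the broth and clean traces from the colonies confirm a mixed culture. If the broth is clean too, ask us to check for contamination during processing.
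4. Make a fresh glycerol stock and DNA for resequencing from the same purified culture.

Keep both types if you recover them, and recheck any phenotypes measured with the original stock.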